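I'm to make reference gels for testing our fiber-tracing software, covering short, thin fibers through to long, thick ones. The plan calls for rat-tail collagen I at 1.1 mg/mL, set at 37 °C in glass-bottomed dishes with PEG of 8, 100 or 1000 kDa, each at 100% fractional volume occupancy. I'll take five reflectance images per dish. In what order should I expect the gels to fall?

It's tempting to line up the product with the additive, biggest with biggest. But I'm changing the size of a background polymer while something assembles in it, and holding only its occupied volume constant. Taking up space encourages molecules to associate. They still have to travel and line up, though, and longer chains can make that harder. A series matched for space needn't be matched for ease of assembly.

Here PEG takes the space and collagen does the traveling. I couldn't deduce the net result, but for rat-tail collagen at this occupancy it's known: bigger PEG gives smaller fibers, possibly because of viscosity. If I labeled the 1000 kDa gel "coarse", I'd blame the software for getting the order right.

So I expect long, thick, tissue-like bundles at 8 kDa, intermediate fibers at 100 kDa and short microfibers at 1000 kDa. I'll add a PEG-free gel as the finest standard. A 4 °C gel wouldn't extend the coarse end, since chilling falls short of 8 kDa PEG.

For that end, I'll mix 2.25 mg/mL collagen at pH 7.5 equally with about 400 mg/mL 8 kDa PEG in PBS, incubate for an hour at 37 °C and wash twice. Then I'll measure some fibers by hand before assigning labels.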